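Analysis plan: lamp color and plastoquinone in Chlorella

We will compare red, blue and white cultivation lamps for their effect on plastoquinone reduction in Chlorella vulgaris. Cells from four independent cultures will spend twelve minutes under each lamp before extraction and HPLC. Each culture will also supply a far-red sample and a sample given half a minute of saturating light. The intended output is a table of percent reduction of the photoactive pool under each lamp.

The treatments last twelve minutes, whereas the reduced reference lasts half a minute. In Chlamydomonas, minutes of moderate light can reduce about two-thirds of total plastoquinone, against about half in such a reference, probably through exchange with storage pools. Chlorella may behave differently, so we will test whether its reference is exceeded.

**Sampling.** We will start from the Chlamydomonas settings and recalibrate them. Each glass-fiber filter will carry 10–15 million cells, which will be illuminated in place and ground in dry-ice-cold ethyl acetate under the same light.

**References.** Ten minutes of light above 700 nm at 50 µmol photons m⁻² s⁻¹ will give F_ox, checked with 20 µM DCMU. Thirty seconds of white light at 2,000 µmol m⁻² s⁻¹ will give F_red, checked with 5 µM DBMIB added one minute earlier. Agreement with DBMIB will support saturation of the rapidly accessible pool only. Two-hour aerated and anoxic dark incubations will provide independent low and high checks. Fluorescence qL will not, because it can stay high despite strong reduction.

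**Primary outcome.** We will split each extract and reduce one aliquot with 5 mM NaBH₄. The untreated plastoquinol signal divided by the treated signal is F, the reduced fraction of total plastoquinone. Lamps will be compared on F at equal durations, with both references and each spectrum, intensity and duration listed.

**Secondary outcome.** We will calculate the index 100 × (F − F_ox)/(F_red − F_ox), propagating the uncertainty of both references. No value will be capped or excluded for exceeding 100%, and none will be described as a literal thylakoid redox percentage.

**Follow-up.** Any overshoot will prompt a time course of F and total plastoquinone per cell. Rising F at a constant total would fit recruitment from storage, whereas a rising total would indicate synthesis. Exchange remains an inference even in Chlamydomonas.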